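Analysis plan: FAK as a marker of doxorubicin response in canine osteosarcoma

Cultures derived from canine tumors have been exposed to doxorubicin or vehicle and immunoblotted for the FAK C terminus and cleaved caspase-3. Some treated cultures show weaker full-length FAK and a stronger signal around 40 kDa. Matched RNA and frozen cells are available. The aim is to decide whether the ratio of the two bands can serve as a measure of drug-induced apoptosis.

The bands will be quantified separately until their relationship is known. DNA damage can induce FRNK, a C-terminal protein transcribed from within the FAK gene, while FAK declines independently. A ratio could thus combine two processes, and correlation with caspase-3 would not expose the problem.

The deciding analysis will ask whether doxorubicin produces the small band without full-length FAK. We will check the canine locus, disrupt an exon upstream of the internal transcription unit, verify FAK's absence, and treat edited and parental cells together. A band induced in edited cells will be classed as independent of FAK cleavage.

Supporting analyses will test persistence under confirmed caspase blockade with QVD-OPh and measure FRNK-specific, FAK-only and shared RNA regions. FRNK induction predicts a rise, no change and a rise, respectively.

Each culture will be assessed individually, because induction is not universal and real cleavage also occurs. Cleavage-site mapping and validation of the ratio will proceed only where the band needs both FAK and caspases. Elsewhere, FAK loss and caspase activation will be reported as concurrent events.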